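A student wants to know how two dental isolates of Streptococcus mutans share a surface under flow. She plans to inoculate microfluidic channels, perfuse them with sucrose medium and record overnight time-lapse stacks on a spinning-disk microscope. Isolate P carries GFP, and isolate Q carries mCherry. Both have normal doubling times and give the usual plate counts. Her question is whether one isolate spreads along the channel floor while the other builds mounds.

**Question 1. Suppose the movies show red mounds on a green carpet. Can she conclude that Q naturally builds mounds?**

She cannot, because Q has only ever been red, so the effects of isolate and construct are inseparable. An mCherry construct can make one S. mutans isolate aggregate and leave another unchanged. Doubling times and plate counts will not settle this, since the same number of cells can form either a sheet or a heap. Filming under flow leaves the ambiguity in place.

**Question 2. What should she do before putting both isolates in one channel?**

She should make each isolate in both colors and look at each version alone. This is the step that matters most. P-GFP, P-mCherry, Q-GFP, Q-mCherry and the two unlabeled parents go into separate channels, at her intended flow rate, in at least three independent runs.

All six receive the same counterstain, spectrally separate from the reporters, and fluorescent dextran to reveal glucan. From stacks at five or more positions per channel, she compares lawn or aggregate form, coverage, aggregate size and thickness. A strain fails if it consistently differs from its parent by more than replicates differ from one another. GFP can fail too, so the parent is always the reference.

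The evidence for this artifact is thin. Its frequency is unknown, and the resistance marker could be responsible. Her own channels will show whether it affects her strains.

**Question 3. How do those images determine the final experiment?**

If only Q-mCherry fails, she uses P-mCherry with Q-GFP and keeps the altered strain out of every average. If all four pass, she runs both color assignments and checks that the pattern stays with the isolate. If no acceptable pair remains, she changes the reporter or vector.

She then grows the selected strains alone and mixed 1:1, keeping the total inoculum constant. Using side views as well as projections, she measures each isolate's height, volume per area and overlap with its partner. Each strain's baseline is that same labeled strain growing alone.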